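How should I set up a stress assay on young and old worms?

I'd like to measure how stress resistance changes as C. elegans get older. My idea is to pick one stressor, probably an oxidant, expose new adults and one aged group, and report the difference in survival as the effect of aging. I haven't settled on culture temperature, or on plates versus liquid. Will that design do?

Stress resistance in C. elegans can increase during adulthood before it drops, and the timing depends on the assay. For N2 aged at 20°C on FUdR, resistance on acute juglone plates is highest near day 3, and day 1 does worse than day 12. Yet day 1 is a sound reference for 37°C heat. In liquid, after aging at 25°C on FUdR, resistance to severe peroxide can climb until about day 10. One pair of ages on one stressor can therefore miss the decline entirely.

Findings also differ between laboratories, so pilot your chosen conditions. Time synchronized cohorts to reach days 1, 3, 5, 8 and 12 together, with at least three biological replicates of 20 worms per age and stressor.

I'd use plates and age the worms at 20°C on 25 µM FUdR. Score fresh 240 µM juglone hourly, 2 mM paraquat with FUdR daily, and 37°C hourly for 8 hours. Then take each assay's best age as its baseline, expecting about day 3 for the oxidants and day 1 for heat.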